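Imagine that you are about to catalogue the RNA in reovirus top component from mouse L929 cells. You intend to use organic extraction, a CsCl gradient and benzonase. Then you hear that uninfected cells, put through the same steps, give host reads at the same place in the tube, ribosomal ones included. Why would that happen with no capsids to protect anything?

It does happen, and for rRNA the probable reason is that it comes through the purification independently of capsids. That explanation has not been nailed down. What we know is that, for one strain at any rate, 18S is abundant in top component but not significantly enriched over the uninfected fraction, while some other host transcripts are enriched.

Does that prove the shells have no rRNA? No, because sequencing gives you shares of a library. Shells that scoop up lots of it indiscriminately could look like a control containing very little.

So build your catalogue on a comparison. Take 2 × 10^8 cells, infected and uninfected, treat them alike, and collect 250 µL of the control gradient where the band would be. Sequence replicates. In edgeR, keep genes above one count per million in at least two samples. Ask for eightfold enrichment or better, adjusted p below 0.01, and mean log2 counts per million above 0.5 in top component. Check the winners by RT-qPCR on equal volumes. Enter those as candidates, and keep ribosomes out of your cargo list until you have shown directly that they are inside.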